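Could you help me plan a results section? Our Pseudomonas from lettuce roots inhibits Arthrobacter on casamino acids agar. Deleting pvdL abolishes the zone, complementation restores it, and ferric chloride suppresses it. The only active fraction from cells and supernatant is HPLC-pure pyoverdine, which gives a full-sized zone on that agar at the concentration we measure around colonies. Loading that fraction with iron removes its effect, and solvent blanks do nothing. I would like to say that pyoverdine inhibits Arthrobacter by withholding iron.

Go ahead and say so. Such a claim is doubtful when it rests only on mutants and added iron, because shutting down pyoverdine synthesis can also remove a separate antimicrobial. In your case, the activity purifies with pyoverdine, and the pure compound accounts for the whole zone at the level the colonies make. There is no unexplained inhibition to send you after another molecule.

I would arrange the section in three parts.

1. Show the wild type, deletion and complemented strain together, with the iron-supplemented plate. These establish that antagonism requires pvdL and low iron.
2. Present the fraction assays and purity trace, then put the pure compound's zone beside the colony's. State both the applied and the measured concentrations, since this comparison identifies the inhibitor.
3. Finish with iron-loaded pyoverdine and the solvent blank. The loss of activity on loading supports iron sequestration as the mechanism.

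Report your replicates and their variation as usual, and keep the conclusion to this indicator under these conditions. You can write it from the data you have.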